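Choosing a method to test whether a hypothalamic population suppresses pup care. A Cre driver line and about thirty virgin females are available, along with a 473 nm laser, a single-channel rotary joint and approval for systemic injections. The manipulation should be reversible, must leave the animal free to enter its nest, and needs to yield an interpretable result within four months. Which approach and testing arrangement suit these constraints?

I'd use chemogenetic activation with Cre-dependent hM3Dq, starting at each female's first pup encounter. It is reversible, leaves no tether to snag on the nest, and suits virgin females, which usually show enough pup care for suppression to be visible. Skip pup familiarisation, screening and saline-first sessions, since even one encounter may establish care that resists suppression. This is uncertain for your population and for chemogenetics, so pilot both orders if you can spare animals.

Give fifteen mice AAV-hSyn-DIO-hM3Dq-mCherry and fifteen an mCherry control, about 150 to 200 nl per side, checking coordinates in the first two or three. Allow four weeks for expression, habituating them to injections during the last.

Test every mouse in its home cage with 1 mg/kg CNO, then saline, then CNO again, three days apart. Thirty minutes after injection, place three pups aged two to four days away from the nest and film for five minutes from first contact to limit learning. Remove them promptly, or immediately if attacked. Make retrieval latency the primary measure, censoring non-retrievers, score blind, and test the interaction between virus and session. Controls should improve throughout, and a deficit may emerge only in the third session. Check locomotion, feeding and temperature, since hypothalamic activation can disrupt care indirectly. Finish with CNO and Fos staining. This takes about three months, provided you stagger matings now to supply pups.

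ChR2 is better if timing within a bout matters, and your rig would support one fibre with an open nest, using the same on, off, on order. Choose hM4Di to ask whether these cells normally restrain care, but only under conditions where baseline care is poor.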